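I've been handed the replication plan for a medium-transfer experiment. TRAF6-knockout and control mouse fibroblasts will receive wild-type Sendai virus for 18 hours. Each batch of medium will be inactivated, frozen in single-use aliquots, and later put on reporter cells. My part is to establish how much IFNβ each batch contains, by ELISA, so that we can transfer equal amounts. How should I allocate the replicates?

Repeated thawing would normally be the worry with stored interferon, but single-use aliquots avoid it.

I do notice a knockout being compared under a lone stimulus that hinders the very pathway it excites, which can disguise a partial contribution. Indeed, wild-type Sendai gives normal interferon without TRAF6, perhaps owing to its antagonists. That misleads anyone who takes equal secretion to mean that the protein is dispensable.

But I'm only measuring what is in these tubes. The masking may well occur, and the concentration will still be the one we need for dosing. I'll keep the stimulus and readout as planned. For every batch, I'll thaw one aliquot and assay two dilutions in triplicate, with both genotypes and a standard curve on the same plate, then calculate transfer volumes from the readings that fall within range.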